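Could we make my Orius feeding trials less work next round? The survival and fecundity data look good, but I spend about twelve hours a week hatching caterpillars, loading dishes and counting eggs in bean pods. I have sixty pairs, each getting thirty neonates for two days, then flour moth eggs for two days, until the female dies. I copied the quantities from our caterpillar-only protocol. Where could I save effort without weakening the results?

Yes, I'd start by cutting the number of neonates, since thirty came from a protocol with no other food. Orius filled up on moth eggs can largely wait out two days of poorer prey, and may eat only about a third as many caterpillars as they would on caterpillars alone.

1. Check leftovers in your records, or count them for a few cycles, since the drop depends on the prey. If even the hungriest pairs leave two thirds, try ten to fifteen in ten dishes against ten dishes at the current rate. Adopt it if live prey consistently remain and egg laying holds up. That cuts hatching by half to two thirds. If the caterpillars carry a test substance, keep these counts, as exposure may be far below half that on caterpillars alone.
2. Consider a fixed endpoint. Reanalyse your existing data cut off at 21 and 28 days, and use the shorter period that preserves your conclusions and precision. Continue until death if longevity or lifetime fecundity is the question.
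3. Count eggs in batches. Change pods with the food, then refrigerate them, labelled, for a few days. Use short sections with sealed ends so there is less to search.
4. Simplify loading. Dispense moth eggs in excess with a small scoop, and try pieces of egg sheet about to hatch instead of brushing neonates. This needs reliable hatch and won't suit prey that must first eat a treated diet.
5. Remove males after the first week if you don't need their survival, checking on a subset that fertility holds.

Keep all sixty pairs, because fecundity varies widely between females, and apply each change across all treatments.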